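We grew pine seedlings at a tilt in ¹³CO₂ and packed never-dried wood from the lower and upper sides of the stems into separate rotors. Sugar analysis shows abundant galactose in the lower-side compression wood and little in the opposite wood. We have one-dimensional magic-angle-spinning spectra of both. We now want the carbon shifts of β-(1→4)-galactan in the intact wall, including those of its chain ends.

A carbon gives a narrow line when motion averages its surroundings or those surroundings are uniform. Compression-wood galactan is relatively immobile and disordered, even when never dried, so its lines spread beneath cellulose. Mobility selection therefore fails to isolate it, and INADEQUATE yields only fragments.

Immobility does preserve dipolar couplings. In a cross-polarisation proton-driven spin diffusion (CP-PDSD) spectrum with 30 ms mixing, these carry magnetisation mostly within one residue. A slice through galactose C4 thus contains the whole galactose pattern, G, plus an overlapping background, B:

compression slice = aG + B

Identically recorded opposite wood has much less galactan:

opposite slice = bG + B′

Choosing k so that kB′ approximates B gives:

compression slice − k × opposite slice ≈ (a − kb)G

Calculate this at 78.5 ppm for 4-linked residues and 69.5 ppm for terminal ones. Start with k matching cellulose C4 at 89 ppm, then vary it and keep only peaks that hold their positions. Because b is not zero and the backgrounds differ, the result gives shifts but cannot give amounts.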